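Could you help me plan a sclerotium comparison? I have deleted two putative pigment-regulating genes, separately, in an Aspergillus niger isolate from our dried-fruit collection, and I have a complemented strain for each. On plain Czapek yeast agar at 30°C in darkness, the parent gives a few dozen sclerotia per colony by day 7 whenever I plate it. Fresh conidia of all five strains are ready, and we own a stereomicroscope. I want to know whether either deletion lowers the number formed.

Stay with your plain Czapek yeast agar. These comparisons go wrong when the parent makes essentially no sclerotia, as the common laboratory strain does on ordinary media. A loss is then invisible, and one has to induce them, for example on malt extract agar with 1% Triton X-100. Your parent reliably gives dozens per colony, so a decrease can already be seen. Detergent would only add another variable.

1. Pour one batch of agar per run, with the same volume in every dish, so that all strains meet the same conditions.
2. Count the conidial suspensions and adjust them to the same concentration. Inoculate as you normally do, keeping colony numbers and spacing alike, because crowding can affect development.
3. Set up about three plates each of the parent, both deletions and both complemented strains. Code the labels so that you count without knowing the genotype.
4. Incubate at 30°C in darkness, mixing the strains across shelf positions.
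5. On day 7, count under the stereomicroscope. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies, and note the fraction bearing any. Identify them by shape and firmness, since your deletions might alter their colour.
6. Measure colony diameters at the same time. A much smaller colony may bear fewer sclerotia simply because it grew poorly.
7. Look again on day 14 to tell late formation from a lasting reduction.
8. Repeat for about three independent runs with fresh conidia and medium. Average the plates within each run, compare each strain with that run's parent, and report the differences with their spread.

If a deletion consistently lowers the count, grows adequately and is restored by complementation, you can conclude that the gene contributes to sclerotium formation in this isolate under these conditions.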